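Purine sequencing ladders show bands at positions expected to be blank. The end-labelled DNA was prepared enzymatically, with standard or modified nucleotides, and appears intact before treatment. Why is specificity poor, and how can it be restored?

If the extra bands occur only in modified DNA, my best bet is cleavage at the modified bases themselves. A strand can look intact yet contain sites that break during the chemistry. If standard DNA also misbehaves, suspect damage or reaction conditions first.

The quickest test is to run standard and modified DNA side by side, each untreated, with piperidine alone, and with the full chemistry. The causes to consider are these:

1. The analogue is labile or reactive. Extra bands map to substituted positions, and the piperidine-only lane shows whether DMS or acid is needed to produce them. For example, 5-aminoallyl-dU replaces T but gives bands in both purine reactions. If you used it, read the formic acid lane as A, G and aminoallyl-dU, and the DMS lane as G and aminoallyl-dU. Other analogues need checking individually. You can try milder cleavage, such as 70 °C for 20 minutes, checking that the true bands remain sharp, but the extras may persist. For a conventional ladder, sequence a copy made with standard nucleotides.

2. The DNA was already damaged. Abasic or oxidised sites give bands with piperidine alone, mostly at purines, even in standard DNA. Remake it, avoid UV exposure during purification, and store it in TE at pH 8.

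3. The chemistry is too harsh or the reagents are old. Adenine bands in the G lane suggest acidic conditions or overmethylation, while bands everywhere suggest poor piperidine. Start with fresh 0.5 percent DMS in buffer at pH 7 to 8 for one to two minutes at room temperature, aiming to leave 70 to 90 percent uncut. Quench with cold mercaptoethanol stop solution, precipitate twice, and cleave in fresh 10 percent piperidine at 90 °C for 30 minutes.

4. The labelled DNA is a mixture. A second labelled strand, mixed template or heterogeneous primer superimposes another ladder, with clean piperidine-only lanes. Use an HPLC-purified primer, label only one end, and isolate the strand on a denaturing gel.

Dry off the piperidine twice from water, since residue smears bands, and include a C+T lane to help place the extras. If you only need to confirm the sequence, amplify with standard nucleotides and use Sanger sequencing.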